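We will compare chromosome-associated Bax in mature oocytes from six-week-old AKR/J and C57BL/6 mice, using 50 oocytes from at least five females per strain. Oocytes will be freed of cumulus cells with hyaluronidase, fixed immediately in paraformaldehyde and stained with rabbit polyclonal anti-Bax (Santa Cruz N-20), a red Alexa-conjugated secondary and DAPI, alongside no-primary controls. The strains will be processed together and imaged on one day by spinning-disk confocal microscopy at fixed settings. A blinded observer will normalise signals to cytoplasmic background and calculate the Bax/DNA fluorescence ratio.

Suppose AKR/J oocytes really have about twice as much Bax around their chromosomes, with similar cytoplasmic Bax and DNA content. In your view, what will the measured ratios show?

The straightforward expectation is a Bax/DNA ratio about twice as high in AKR/J oocytes. Similar DNA content and cytoplasmic Bax make the denominators comparable, while joint processing, fixed settings and blinding leave little room for a technical difference between strains.

The polyclonal antibody could also recognise something else, which a no-primary control would not reveal. To erase a true twofold difference, however, that target would have to concentrate at the chromosomes and either overwhelm the Bax signal or be more abundant in C57BL/6. Nothing here suggests either. Ordinary off-target staining would be shared by both strains and only compress the difference. For example, residual background equal to a quarter of the C57BL/6 Bax signal would turn 2-fold into 1.8-fold. Specificity would deserve separate validation if this stain were the sole evidence for the protein's identity, but here the Bax difference is given.

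The expectation holds. AKR/J oocytes should show a clearly higher mean ratio, around double or slightly less, with some overlap between individual oocytes.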